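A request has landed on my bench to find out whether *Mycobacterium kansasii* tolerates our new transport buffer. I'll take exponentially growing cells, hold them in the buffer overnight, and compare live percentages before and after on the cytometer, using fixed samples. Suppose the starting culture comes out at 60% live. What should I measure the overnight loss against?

Ordinarily I'd normalise to 60% and blame the waxy wall, but that could hide a faulty assay. Young *M. tuberculosis* H37Rv in CMM Mod2 reads about 90–95% calcein-only, which is my provisional expectation for this species.

I'll stain with calcein violet-AM and Sytox green, then fix, gating on unstained, young untreated and heat-killed cells. Young cells, killed cells and an equal mixture should read about 90%, almost zero and half live. I'll troubleshoot any miss through gates, culture age, dye freshness and clumping, and start the buffer comparison once those controls agree.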